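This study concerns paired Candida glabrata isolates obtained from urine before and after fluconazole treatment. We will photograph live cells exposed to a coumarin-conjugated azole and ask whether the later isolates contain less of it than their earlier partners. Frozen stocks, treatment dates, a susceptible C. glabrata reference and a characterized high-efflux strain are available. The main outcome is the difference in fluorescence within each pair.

Loading medium will be settled before any patient isolate is examined. We will not assume that the starvation buffer used for rhodamine 6G is suitable. In C. albicans, coumarin azoles can leave susceptible cells unlabeled in PBS regardless of glucose, whereas rich medium separates them from high-efflux cells. Such a failure here would erase real differences within pairs. Support for this behavior is qualitative and may not extend to C. glabrata, so both controls will first be tested in PBS, PBS with 2% glucose and YPAD. We will proceed only with a medium that distinguishes them.

Assuming that this is YPAD, overnight cultures will be diluted 1:50 and shaken for two hours at 30 °C. Probe will be added to the growing cultures, with 1 µM for two hours as the starting condition. Cells will meet PBS only at final washing and mounting. The working dose will be the lowest that clearly stains the reference.

Exposure time will be fixed from a pilot time course, including a less potent enantiomer if obtainable. The probe retains antifungal activity, and a late surge in brightness may reflect membrane damage, although that explanation is unproven. Comparisons will precede any surge or divergence between enantiomers. Localization after two hours will rely on the weaker form.

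Each image will be scored as mean cellular intensity less mean background. Scores will be averaged over independent experiments, and the earlier isolate's value will be subtracted from the later one's. Sessions with an unstained susceptible reference will be repeated. We will record whether staining resembles the endoplasmic reticulum, but will not benchmark pattern or brightness against other species.

Reduced fluorescence will be attributed to efflux only with support from a separate assay, in which PBS-starved cells are loaded with rhodamine and followed after glucose addition. Resistance will be assessed from minimum inhibitory concentrations, for which brightness is no substitute.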